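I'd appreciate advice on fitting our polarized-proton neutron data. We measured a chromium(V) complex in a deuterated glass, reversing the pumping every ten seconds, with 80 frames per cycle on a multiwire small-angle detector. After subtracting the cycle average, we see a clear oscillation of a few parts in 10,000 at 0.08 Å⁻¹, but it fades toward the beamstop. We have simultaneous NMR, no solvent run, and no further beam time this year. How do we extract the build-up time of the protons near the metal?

Do not interpret that fading as structure yet. Such detectors can modulate each pixel by several parts in 10,000 in time with the framing, with a phase that advances across rows. Stray direct beam feeds this along the wires, creating a low-Q background that can oppose your signal and survives subtraction of the average.

The preferred correction is to subtract the mean-removed frames of identically cycled and framed solvent. Without that run, proceed as follows.

First, undo any beam-spot normalization, since the spot's apparent transmission change may be instrumental.

Next, project each mean-removed series Z onto C = (2/80)ΣZ cos(2πk/80) and S = (2/80)ΣZ sin(2πk/80), where k is the frame. Map atan2(S,C) in bright pixels and look for regular row steps. Compare radial averages from rows crossing the spots with strips avoiding them, which should agree for an isotropic glass.

Then fit your build-up model together with a smooth background varying in both Q and time, because a flat offset is inadequate. Include polarization-dependent incoherent scattering, and constrain bulk polarization by NMR.

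Report the time constant as provisional. When you can measure sample and blank together, count disagreement between the two corrections as systematic uncertainty.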